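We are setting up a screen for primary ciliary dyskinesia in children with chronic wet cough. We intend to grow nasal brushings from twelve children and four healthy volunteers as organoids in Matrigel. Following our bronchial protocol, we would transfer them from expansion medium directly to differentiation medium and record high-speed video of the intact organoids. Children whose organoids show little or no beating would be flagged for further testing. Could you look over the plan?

Nasal organoids from healthy people mostly grow as solid balls in Matrigel, and those that stay solid show almost no moving cilia. Lung organoids stay hollow, so your bronchial protocol has not had to cope with this. Whether the missing lumen holds cilia back or both reflect immaturity, a motionless solid organoid could make you flag an unaffected child.

Labs do not all see the same behaviour, and patient cultures may depart from healthy ones, so begin with a pilot on your volunteers and a few children.

1. Expand each line for ten days after passage and inspect it. Solid spheres are a warning, however well they are growing.
2. Divide that passage between two routes, with a few wells for each. Send one set directly into PneumaCult-ALI plus 10 µM DAPT.
3. Give the other set four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, to enlarge the lumens. Leave out all growth factors and inhibitors.
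4. Move that set into PneumaCult-ALI plus 10 µM DAPT for 6–10 days. Feed both sets every other day throughout.
5. On days 10 and 14 after leaving expansion medium, score the fraction that are hollow and the fraction that beat. Count every organoid, including unpromising ones.

In healthy lines the longer route gives dense beating cilia in nearly every organoid, but the pilot may show that a direct switch serves you just as well. Judge beating yield on the volunteers, since affected children may lack movement on either route. Use the children's wells to check that their organoids open up, and reculture any sample that remains solid before interpreting it.

If pretreatment clearly gives the volunteers more beating organoids, adopt it for children and controls alike. If the routes are level, run the screen with the direct switch.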